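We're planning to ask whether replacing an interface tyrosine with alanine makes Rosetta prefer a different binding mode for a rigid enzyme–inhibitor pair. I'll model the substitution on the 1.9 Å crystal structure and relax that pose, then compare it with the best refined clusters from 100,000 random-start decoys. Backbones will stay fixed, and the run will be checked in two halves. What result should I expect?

Your plan installs the old answer and leaves any new one to chance. Searches made of short excursions sample a narrow minimum only when they happen to start beside it. They consequently lean towards reporting that nothing beats the incumbent, whether or not something does.

Your mutant's crystal-like pose is already in its funnel, but a rival needs a decoy within roughly 3–4 Å interface RMSD. So don't be surprised if the original mode wins and the halves agree. I can't predict whether a deeper basin exists for this mutant, but you could get that result either way and wrongly conclude that Rosetta's preference is unchanged.

Even 100,000 random starts can miss funnels below the native. Both halves may miss the same ones, and refining your best clusters won't reach them. Put replica exchange before refinement, for wild type as well as mutant. Use four independent low-resolution simulations of five million steps, with three temperatures and about 25% swap acceptance, and confirm repeated binding and unbinding. Set aside the hottest level and interchain scores above +10, then refine all other poses like the reference. Call the preference unchanged, provisionally, only if the searches converge and the crystal-like basin stays clearly lowest in both.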